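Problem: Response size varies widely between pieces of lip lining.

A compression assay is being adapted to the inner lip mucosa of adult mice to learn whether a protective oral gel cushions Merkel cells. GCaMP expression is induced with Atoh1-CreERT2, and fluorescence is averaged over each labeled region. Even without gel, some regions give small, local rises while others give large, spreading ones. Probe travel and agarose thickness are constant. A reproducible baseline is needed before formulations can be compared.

Possible cause: The regions may contain different cell types. In adult oral epithelium, the bulk of Atoh1-CreERT2 labeling can fall on non-Merkel cells, which can produce strong calcium waves under pressure. Adjusting the rig until responses are uniformly large could select for exactly those cells.

Check: Immunostain lip whole mounts for GFP and the Merkel marker keratin 8. Calculate specificity as the number of cells with both markers divided by the number with GFP, or use areas for confluent patches. Support for this explanation is limited and may not extend to lip, so let the staining decide. A highly specific cross can stay in use.

Remedy: If much of the label lacks keratin 8, try VGLUT3-Cre and verify it in lip the same way. Score clustered and solitary cells separately. Only clustered cells are dependable in gingiva, and lip may need a similar restriction. Extract traces from single cell bodies, leaving out nerve fibers, irregular patches, and cells that stay bright. Until identity is established, attribute any gel effect only to labeled epithelial cells.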